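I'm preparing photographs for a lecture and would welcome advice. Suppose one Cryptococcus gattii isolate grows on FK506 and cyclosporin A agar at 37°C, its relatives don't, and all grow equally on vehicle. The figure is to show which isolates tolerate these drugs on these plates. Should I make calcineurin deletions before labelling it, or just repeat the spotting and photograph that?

Unequal heat tolerance is the obvious worry, but equal growth on vehicle disposes of it.

Your design does resemble a risky one, in which two tests can fail at a common step and lend each other false authority. Both inhibitors can fall short inside a tolerant strain, despite binding different proteins. They then understate its need for calcineurin, which deletion reveals more fully, especially in liquid culture.

That error requires an inference from drug response to dependence, however, and your figure makes none. Even if inhibition is incomplete, the isolate still tolerates the drugs on these plates.

Just repeat the spotting. Put fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, and incubate at 37°C for 48 hours. Photograph the plates together, and label each isolate tolerant or sensitive at those doses.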